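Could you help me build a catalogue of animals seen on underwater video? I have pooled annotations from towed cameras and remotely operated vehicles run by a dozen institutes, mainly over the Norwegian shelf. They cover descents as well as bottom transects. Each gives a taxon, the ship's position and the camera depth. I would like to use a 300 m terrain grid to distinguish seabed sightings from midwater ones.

Near-bottom observations need only a small mismatch to plot beneath a gridded seabed. Discarding them can halve pooled shelf data, leaving just a few percent classed as benthic.

Run and report two checks separately. First, exclude sightings deeper than 500 m positioned shoreward of that contour, probably very few. Second, subtract grid depth from camera depth. Differences within your depth accuracy mean seabed, more negative ones mean midwater, and more positive ones should be flagged and kept unclassified. Outcomes differ among groups, so test randomly chosen annotations before assuming that loss.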